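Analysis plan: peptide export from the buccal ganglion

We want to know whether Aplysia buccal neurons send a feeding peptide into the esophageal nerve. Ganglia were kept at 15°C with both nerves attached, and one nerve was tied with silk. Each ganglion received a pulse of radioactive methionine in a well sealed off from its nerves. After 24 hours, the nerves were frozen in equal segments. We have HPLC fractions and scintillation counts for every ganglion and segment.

We will test for accumulation on the ganglion side of the tie, using the 24-hour samples as collected.

A one-day interval can mislead when the readout is immunostaining. Antibodies detect peptide already stored along the axons, and new arrivals may add nothing visible. The useful signal is then fading on the side cut off from the cell bodies, probably through degeneration. In the esophageal nerve of a living animal near 15°C, that calls for a three-day wait.

Here, however, we are counting radioactivity supplied only to the ganglion. Older peptide is unlabeled, so nothing has to fade before new arrivals can be detected. The signal depends on synthesis and transport, and the usual analysis applies.

1. Subtract the counter background from each fraction, and correct for counting efficiency.
2. Identify the peptide peak using a synthetic standard, and sum its counts over the same retention window in every sample.
3. Verify that each ganglion made labeled peptide. Report preparations without it as uninformative about export.
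4. Express each segment's peptide counts as a fraction of the total recovered in that peak from its preparation.
5. Plot these fractions against distance from the ganglion for both nerves, marking the tie.
6. Inspect the segments beyond the tie. Substantial labeled peptide there calls for checking the knot and the well seal.
7. Take the fraction in the segment just before the tie, and subtract that in the matching untied segment. Report the mean paired difference and its confidence interval, treating each animal as one replicate.

An excess before the tie, with little label beyond it, will support export from the ganglion. It will not exclude additional axons arising in the gut, because their cell bodies received no label.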